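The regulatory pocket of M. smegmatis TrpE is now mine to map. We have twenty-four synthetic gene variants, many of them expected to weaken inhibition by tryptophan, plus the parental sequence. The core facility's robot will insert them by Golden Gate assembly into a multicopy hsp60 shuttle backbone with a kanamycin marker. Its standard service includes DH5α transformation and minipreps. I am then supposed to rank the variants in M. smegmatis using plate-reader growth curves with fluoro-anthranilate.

I need to collect the assembly reactions before the robot transforms them. Golden Gate changes how the circles are made, but they still express TrpE in E. coli from hsp60. The most feedback-resistant variants could drop out there, leaving me a panel stripped of its most interesting members. Chorismate depletion or anthranilate excess is the likely cause. Rich medium and a construct lacking the second subunit give me no guarantee, and having the robot pick extra colonies will not recover cells that never grew.

1. I will make enough electrocompetent M. smegmatis for the panel in advance and keep most of every reaction for it.
2. I will request distinct overhangs to force orientation and limit empty backbone, along with an insert-free reaction.
3. I will clean each assembly into water and electroporate it directly, beginning with a 0.2 cm gap, 2.5 kV, 25 µF and 1,000 Ω. Assemblies give far fewer transformants than purified plasmid, so I will plate each outgrowth in full on kanamycin at 25 µg/mL and allow three to five days.
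4. The facility can put the leftovers into DH5α. Support for this precaution is slim and comes from BCG constructs, so I want that check. If the parent clones while certain variants do not, I will suspect selection and distrust rare survivors until they are fully sequenced. If the parent fails too, I will examine the assembly and cells first.
5. I will run colony PCR from backbone into insert so that genomic trpE cannot score, picking more colonies if the insert-free background is high.
6. I will digest and sequence amplicons containing the promoter and whole coding region, and store the verified mycobacteria as my stocks. Recovering plasmids through E. coli would impose the same filter again.
7. I will run the growth curves without tryptophan. Resistant alleles should improve fluoro-anthranilate tolerance despite the chromosomal copy, while the parental construct should track the empty backbone.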